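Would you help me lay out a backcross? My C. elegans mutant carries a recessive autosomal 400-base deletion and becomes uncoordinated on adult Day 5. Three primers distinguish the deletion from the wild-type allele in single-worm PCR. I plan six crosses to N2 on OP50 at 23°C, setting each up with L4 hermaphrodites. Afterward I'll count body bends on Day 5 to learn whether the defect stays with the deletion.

The usual way to backcross is to identify carriers and mate them to wild type, and its weakness with a late phenotype is that carriers may be nearly out of sperm before you can recognize them. When N2 animals must be chosen and mated on Day 4, an earlier, transient FUdR treatment improves the yield over mating alone. Your PCR identifies carriers without waiting, though, and every cross starts with L4 hermaphrodites. Their fertile days are all ahead of them, so the standard procedure is right.

1. Put three mutant L4 hermaphrodites with about ten young N2 males on a small bacterial spot. Numerous male offspring will show that mating worked.
2. Cross those heterozygous sons to N2 L4 hermaphrodites. This is your second backcross.
3. Single L4 daughters from successful matings, let them lay, and then genotype each mother. About half of the cross progeny should carry the deletion. Include wild-type, mutant and no-template controls.
4. From a carrier's plate, single L4 offspring, let them lay, and genotype them. About a quarter should be homozygous for the deletion.
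5. Using young homozygotes, run through steps 1 to 4 twice more to reach six crosses.
6. At the last segregation, keep several homozygous deletion lines and several wild-type sibling lines. Confirm their genotypes and freeze them.
7. Synchronize these lines, age them side by side with ample food, and count body bends on Day 5 without knowing which is which. Maintain the stocks separately, so the aged animals are needed only for measurement.

If the deletion lines are uncoordinated and their wild-type siblings move normally, the defect tracks with the deletion or something closely linked. No step requires offspring from an old worm, so set up the first L4 cross on ordinary drug-free plates.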